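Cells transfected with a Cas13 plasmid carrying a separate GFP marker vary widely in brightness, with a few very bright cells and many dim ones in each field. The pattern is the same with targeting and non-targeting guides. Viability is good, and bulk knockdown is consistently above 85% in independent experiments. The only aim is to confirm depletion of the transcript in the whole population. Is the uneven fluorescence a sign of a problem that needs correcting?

No, this is normal for transient transfection, and nothing needs correcting. Cells take up very different amounts of plasmid, so a few bright cells among many dim ones is what you should expect. Seeing the same pattern with both guides, with good viability, also gives no hint of targeting-dependent toxicity.

Your knockdown already answers the question. If the transcript is down by more than 85% in the unsorted population, most cells must be receiving enough Cas13 and guide, assuming they started with broadly similar transcript levels. The bright minority could not account for that, even if they lost the transcript completely. GFP is only a rough indicator of delivery, and dim cells can have plenty of Cas13 for efficient knockdown.

Keep the same DNA amount, cell density and harvest time. Sorting or adding selection would be extra work for little gain, and pushing the DNA dose to brighten the dim cells could introduce toxicity. Report the depletion relative to the non-targeting guide, normalised to a stable reference, and show the independent experiments as individual points.

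The variation would only matter if you later needed to show depletion in each individual cell, which would call for RNA FISH. For confirming depletion across the population, you already have the result you need.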